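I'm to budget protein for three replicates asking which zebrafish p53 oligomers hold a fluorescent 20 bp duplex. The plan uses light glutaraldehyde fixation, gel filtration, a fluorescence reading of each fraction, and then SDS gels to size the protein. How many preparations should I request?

The column is there only because the final step supposedly erases one signal. But detection needs just a remnant, and anchored remnants often persist. Mass spectrometrists can identify ubiquitin's delicate attachment to cysteine after boiling and digestion, given plenty of conjugate and no reductant. If my duplex similarly outlasts SDS, I'd be spending protein on needless fractionation.

Gently fixed human and mouse p53 keep short duplexes through cold SDS gels, although glutaraldehyde hardly reacts with duplex DNA, so one lane shows size and cargo. For zebrafish I can only suspect it.

I'll request one pilot preparation, titrate fresh fixative from 0.01% to 0.5%, and choose a low dose that captures the oligomer. Then I'll run fixed, unfixed and probe-only lanes, unheated, at 4°C, scanning before staining. If dye tracks the oligomers only after fixation, I'll budget up to 2.5 µg per reaction and drop the column.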